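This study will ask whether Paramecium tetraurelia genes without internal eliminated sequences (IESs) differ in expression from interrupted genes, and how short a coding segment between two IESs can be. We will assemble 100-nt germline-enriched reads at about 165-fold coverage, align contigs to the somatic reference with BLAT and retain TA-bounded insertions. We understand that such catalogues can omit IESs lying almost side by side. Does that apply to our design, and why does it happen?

Yes, it applies. This procedure loses around 5% of IESs, and the losses include pairs separated by one or a few retained nucleotides, sometimes in exons. Nested and alternative-boundary forms also contribute, and the fraction due to pairs is unknown. Conceivably the aligner reports a pair as one insertion whose ends then fail the TA test, although the pair could instead be gone beforehand, hidden by repeat masking or left out when mixed germline and somatic reads yield broken or IES-free contigs.

The omissions matter most for our spacing question, since they remove examples of the very shortest coding segments. They can also place an interrupted gene in the IES-free group.

Detection. We will align reads directly to the somatic reference and select positions having more than 15 alignment ends, less than 300-fold coverage and more than 500 bp to a scaffold end. TA will play no part in selection, and its expected presence at about 99% of sites will serve as quality control. Sites without assembly calls will become candidates.

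Diagnosis. A few dozen candidates will be examined after assembly, masking, alignment and filtering to locate the point of loss. Known or simulated pairs will be processed identically, with matched single IESs.

Recovery. Should pairs prove to be merged and rejected, we will start by testing a division of each rejected insertion into two deletions and a retained spacer. Each deletion must have TA boundaries and meet a provisional 26 bp minimum, and their joint removal must match the somatic sequence base for base. Adoption will require recovery of test pairs, unchanged single controls and confirmation of sampled real splits by spanning reads or sequenced PCR products from independent DNA. Local reassembly will be tried for candidates missing from contigs.

Reporting. Assembly calls will remain the core catalogue. Genes whose only evidence of an IES is a candidate site will be withheld from the IES-free group, and we will claim no minimum segment length from assembly calls alone.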